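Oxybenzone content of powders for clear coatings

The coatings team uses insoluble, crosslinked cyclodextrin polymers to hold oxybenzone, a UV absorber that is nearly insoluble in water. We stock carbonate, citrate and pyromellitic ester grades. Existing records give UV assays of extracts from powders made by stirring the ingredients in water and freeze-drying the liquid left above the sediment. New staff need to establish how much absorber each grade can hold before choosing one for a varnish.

Load from a concentrated ethanol solution and keep the solid. The old records may understate capacity by something like an order of magnitude.

1. Dissolve oxybenzone in absolute ethanol at 10 mg/mL, leaving no crystals. This is the decisive step. Although water strengthens cavity binding, it probably dissolves too little absorber to fill the cavities and the gaps between crosslinks.

2. Wet a little of each grade with ethanol and set aside any that dissolves or becomes tacky, since it cannot be recovered cleanly. Begin with the carbonate, and watch the pyromellitic ester particularly closely.

3. Add polymer at 5 mg/mL and stir for 48 hours at room temperature in a foil-wrapped flask, giving the absorber time to diffuse inside.

4. Filter and dry the cake at 25 °C for about three days. Taking only the upper liquid would lose whatever loaded polymer had settled. Expect about nine-tenths of the absorber to stay in the filtrate.

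5. Prepare matching batches in water and 50% ethanol, collecting the same fraction so that only the solvent differs. Support for ethanol is limited and its mechanism is unproven, so each new compound needs this screen.

6. Sonicate 20 mg of each product in 10 mL of ethyl acetate for one hour, then stir overnight to draw out the absorber. Read the clarified extract by UV against standards. Do not estimate content from the liquid trapped in the cake, which can give far too low a figure.

7. Record percentage loading as 100 × absorber mass / carrier mass. Write down the denominator, because dividing by total powder mass gives a smaller number.

8. Compare the product with a dry blend of equal composition, since extraction also counts surface deposits. Look for no crystals under the electron microscope, shifted or masked infrared bands, broader absorber signals in solid-state NMR and no early burst of release. Choose the highest-loading preparation that passes.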